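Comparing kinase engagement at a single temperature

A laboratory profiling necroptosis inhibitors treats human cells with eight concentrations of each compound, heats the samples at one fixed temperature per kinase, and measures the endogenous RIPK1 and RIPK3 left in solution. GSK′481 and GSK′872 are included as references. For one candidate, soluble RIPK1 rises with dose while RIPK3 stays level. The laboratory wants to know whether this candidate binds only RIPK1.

Such dose curves arise when binding protects a protein from heat-induced aggregation, so they require a thermal shift. GSK′872 binds purified RIPK3 but does not detectably shift the endogenous mouse or human protein, making it an unusable control here too. Level RIPK3 is therefore uninformative. The evidence covers few cell types, and a full temperature curve can check yours.

Decide binding with recombinant RIPK3 kinase domain, using dye-based melting and a kinase assay, with GSK′872 at 30 µM and 1 µM respectively. A candidate inactive in both probably spares that domain, provided the reference responds in both.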